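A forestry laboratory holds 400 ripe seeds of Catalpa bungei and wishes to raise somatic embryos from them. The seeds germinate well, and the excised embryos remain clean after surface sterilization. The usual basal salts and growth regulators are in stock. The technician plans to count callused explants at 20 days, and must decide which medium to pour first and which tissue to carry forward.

Start in darkness on Murashige and Skoog (MS) medium with 1.5 mg/L benzyladenine (BA) and 0.2 mg/L naphthaleneacetic acid. Expect green callus on a little over half the explants. The customary 2,4-D medium with little cytokinin tends to give this material brown callus that dies on subculture.

Keep the green, compact tissue, although it shows no embryos yet. Subculture it on Driver and Kuniyuki (DKW) medium, then return it to MS salts, keeping cytokinin dominant throughout. Embryogenic tissue appears only after these transfers. Evidence across genotypes is lacking, so try a small batch first.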